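On first skimming, I took steady input resistance to mean an undisturbed neuron. Yet sealing a recording pipette onto one cultured cell launches a calcium wave that leaves some neighbors more excitable for minutes, with their resistance unchanged.

Mouse gut organoids mislead similarly. Freshly broken fragments establish poorly in a dose of interferon gamma that they tolerate 90 minutes later. Nobody knows why, and solvent-only controls can't correct it. In both cases, preparation alters the cells while a trusted check looks fine.

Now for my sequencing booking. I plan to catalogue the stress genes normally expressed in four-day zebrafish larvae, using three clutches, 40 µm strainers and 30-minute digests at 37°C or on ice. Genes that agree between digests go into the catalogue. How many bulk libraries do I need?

My check also comes after the disturbance, and a reaction common to both samples leaves no difference to detect. Digestion is my pipette or fragmentation, and agreement is my steady resistance. Chilled larval cells still transcribe heat shock genes, plus a cold-specific set, so I'd catalogue artifacts as normal.

Waiting won't make a suspension intact again, so I must mark the new RNA. Each digest gets 10 mM 4-thiouridine for its 30 minutes, in darkness, and an unlabeled twin for background. Intact siblings get labeled equally long and homogenized, to reveal ordinary rapid turnover. After iodoacetamide treatment, I'll compare T-to-C conversion rates. Five conditions across three clutches means booking fifteen libraries.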